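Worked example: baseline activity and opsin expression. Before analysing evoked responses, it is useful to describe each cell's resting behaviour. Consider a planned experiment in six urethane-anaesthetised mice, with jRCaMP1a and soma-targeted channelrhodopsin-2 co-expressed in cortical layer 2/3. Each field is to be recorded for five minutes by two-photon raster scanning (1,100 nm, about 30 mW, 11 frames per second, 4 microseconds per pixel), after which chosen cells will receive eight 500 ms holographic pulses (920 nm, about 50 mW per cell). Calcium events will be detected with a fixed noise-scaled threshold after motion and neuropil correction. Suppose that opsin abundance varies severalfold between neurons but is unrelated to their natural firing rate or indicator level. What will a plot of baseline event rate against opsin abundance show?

Since opsin abundance is unrelated to natural firing or indicator level, a slope would have to come from the measurement. The obvious candidate is the imaging beam, which could activate channelrhodopsin-2 and depolarise the strongest expressers most. That can happen when imaging near 920 nm, close to the opsin's two-photon peak.

Your 1,100 nm beam, however, corresponds roughly to one-photon excitation at 550 nm, far out on the tail of an opsin that peaks near 470 nm. The exposure is also brief. If a soma covers roughly 50 to 100 pixels, it receives 0.2 to 0.4 ms of light in each 91 ms frame. The few channels that open will close within about 10 to 20 ms, so current does not build from frame to frame. Compare that with the deliberate stimulus, which supplies 500 ms of continuous light near the best wavelength. A visible trend would probably need repeated depolarisations of a millivolt or more, and at 30 mW I would expect much less, even in cells with severalfold more opsin.

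You might also wonder whether the holographic pulses could contaminate the baseline through lingering excitation or indicator photoswitching. They come after each field's recording, and jRCaMP1a is largely free of the photoswitching seen in some other red indicators, so that is not a serious concern.

You should see an essentially flat scatter, with event rates varying widely between cells, many of them low under urethane, but no systematic dependence on opsin abundance. The threshold will miss some isolated spikes, but with indicator level independent of opsin, it should miss them similarly across the plot. You can reasonably treat these five minutes as the cells' resting activity.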